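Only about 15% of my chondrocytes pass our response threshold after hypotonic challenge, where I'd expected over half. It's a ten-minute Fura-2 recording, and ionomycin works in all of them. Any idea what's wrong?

My best bet is a weak stimulus, since ionomycin only shows that the dye works. Measure your solutions and aim for a quick drop from about 320 to 200 mOsm, keeping 1.5 to 2 mM calcium. Record near 37°C, as TRPV4 responds less when cool.

Next, look at the background-subtracted traces of the nonresponders. Small or late transients mean your threshold or analysis window is missing them. Try three standard deviations above each cell's baseline across the whole challenge, checked against an isotonic exchange. If baselines slope down, unequal fading at 340 and 380 nm may be hiding responses. Before thresholding, divide out an exponential fitted only to a long, quiet pre-stimulus stretch.

To separate stimulus from cells, apply 100 nM GSK1016790A, a TRPV4 agonist, to a fresh coverslip. If most respond, work on the osmotic step. If few do, suspect dedifferentiation and return to fresh or first-passage cells.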